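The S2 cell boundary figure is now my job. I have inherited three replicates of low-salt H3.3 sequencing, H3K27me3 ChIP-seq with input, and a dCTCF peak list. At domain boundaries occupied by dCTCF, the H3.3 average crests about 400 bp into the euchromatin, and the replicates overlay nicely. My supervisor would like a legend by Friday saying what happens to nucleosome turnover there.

I cannot call this crest faster turnover. H3.3 generally tracks exchange, but at exactly these boundaries it peaks where new-histone labeling drops below the surroundings. Matching replicates only show that the enrichment is reproducible. I need S2 CATCH-IT labeling and nucleosome density on the same coordinates, so I can compare crest with flanks and see whether a dip survives occupancy correction. GAGA factor sites, where both signals climb, will be my control. Meanwhile, my legend will read: "H3.3 is enriched, while existing labeling averages from one cell line point to locally lower turnover."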